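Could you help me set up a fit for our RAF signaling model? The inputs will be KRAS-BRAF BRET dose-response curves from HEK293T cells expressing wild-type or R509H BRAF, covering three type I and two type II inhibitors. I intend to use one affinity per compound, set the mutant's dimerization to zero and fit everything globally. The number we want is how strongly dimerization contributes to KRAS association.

A mutant dose-response curve reflects both how well the drug binds and what the bound protein does. R509H weakens representative type I binding to purified kinase domain about four- to sevenfold, so a shared affinity can push a binding loss into your dimer parameter. Representative type II compounds bind normally but still dimerize the mutant, so zero dimerization is also a poor assumption. Measure both quantities before fitting.

1. For each variant, combine 50 nM His-tagged kinase domain, 2 nM europium anti-His antibody and 60 nM Alexa Fluor 647 ATP-site tracer. Use 50 mM HEPES pH 7.5, 100 mM NaCl, 3 mM DTT, 10 mM MgCl2, 1 mM EDTA and 0.01% Brij-35.

2. Titrate all five compounds and leave them for one hour at room temperature. Excite at 340 nm and record the time-resolved 665/615 nm ratio. Subtract antibody-plus-tracer blanks, normalize to vehicle and fit four-parameter curves. Repeat with less kinase wherever the IC50 is near the protein concentration.

3. Measure each variant's tracer Kd. With little ligand depletion, Ki = IC50 / (1 + [tracer]/Kd).

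4. Measure BRET between membrane-targeted kinase domains for both variants after two hours of drug at 37 °C, matching your KRAS doses.

5. Identify compounds for which the mutant keeps its affinity and loses induced dimers. For these, a lost response supports dependence and a retained one supports independence. Persistent dimers leave the test undecided. Where binding falls, first try doses confirmed to saturate both variants in cells, then another compound or mutant.

In the model, give each variant its own affinities and constrain mutant dimerization with the BRET data. How much of the cellular shift comes from binding is unknown, so don't simply divide it by the purified Ki ratio. Estimate the dimer contribution from pairs that pass step 5, and if there are none, publish the curves with that parameter marked unresolved.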